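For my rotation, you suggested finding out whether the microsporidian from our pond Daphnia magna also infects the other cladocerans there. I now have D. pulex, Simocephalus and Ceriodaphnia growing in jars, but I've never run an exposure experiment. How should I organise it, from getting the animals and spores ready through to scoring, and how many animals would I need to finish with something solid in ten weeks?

Expose animals individually, with 30 exposed and 10 unexposed per species, including D. magna as your positive control (160 altogether). Zero infections in 30 puts the infection rate below roughly 10% for that inoculum.

1. In weeks 1 to 3, raise offspring from mothers confirmed uninfected, build up infected D. magna and practise recognising spores.
2. In week 4, homogenise live infected animals, count spores and dose all species that day. Frozen spores might miss a barely susceptible host yet still infect your control. That's uncertain for your parasite, so retest any negatives from frozen stock with fresh spores. Give juveniles under three days old about 50,000 each in 20 ml, and controls uninfected homogenate.
3. After five days, move them to 50 to 80 ml at 20 °C. Feed algae and change medium twice weekly, removing offspring.
4. In week 8, score gut and body blind under 400x phase contrast. Dissect earlier deaths too, particularly the shorter-lived Ceriodaphnia. Look for spores inside cells, since swallowed spores prove nothing.

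Check early that your parasite transmits horizontally, as some pass only from mother to offspring.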